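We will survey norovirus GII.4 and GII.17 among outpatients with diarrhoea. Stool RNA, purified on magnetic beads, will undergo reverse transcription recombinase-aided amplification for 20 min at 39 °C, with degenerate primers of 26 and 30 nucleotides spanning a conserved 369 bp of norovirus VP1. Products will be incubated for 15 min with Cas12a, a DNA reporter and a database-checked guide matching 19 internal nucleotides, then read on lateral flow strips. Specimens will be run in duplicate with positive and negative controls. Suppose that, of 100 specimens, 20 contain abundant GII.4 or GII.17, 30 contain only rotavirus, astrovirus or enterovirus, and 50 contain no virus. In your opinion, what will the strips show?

A false positive from another gut virus would require two separate recognition events. Both primers would have to amplify its sequence, and the product would have to contain a close match to the 19-nucleotide guide, normally beside a suitable PAM. Recombinase amplification tolerates some mismatches, and degenerate primers can generate stray products, but these are very unlikely to contain the guide's target. Rotavirus, astrovirus and enterovirus have no close nucleotide similarity to norovirus VP1, and the guide has been checked against databases. Cross-reaction should therefore be negligible.

The 369 bp product is longer than ideal for this amplification method and could reduce sensitivity near the detection limit. It remains within the workable range, however, and these specimens contain abundant template, with bead purification removing most stool inhibitors. The loss would have to be very large to turn them negative.

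The strips should be positive in both duplicates for the 20 norovirus specimens and negative for the other 80, including the 30 containing other viruses, with controls behaving as expected. Because one guide recognises a conserved target, a positive strip will not distinguish GII.4 from GII.17.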